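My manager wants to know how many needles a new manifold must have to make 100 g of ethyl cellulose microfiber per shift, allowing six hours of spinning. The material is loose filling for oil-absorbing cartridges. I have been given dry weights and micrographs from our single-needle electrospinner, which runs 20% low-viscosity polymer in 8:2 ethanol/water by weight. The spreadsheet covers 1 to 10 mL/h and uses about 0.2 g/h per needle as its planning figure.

Simple division gives me more than eighty needles, but that assumes each must run slowly. Our data stop in an unstable range that this solution can pass through. At 100–150 mL/h, the cone pulls back into the bore and the jet settles, probably because the tip has no time to dry. Output can then be around a hundred times higher.

Before requesting quotes, I will run our needle downward at 30, 60, 100 and 150 mL/h, carrying on past any sputtering. I need the fume hood, a grounded collector and a pump that holds its rate under pressure. Each ten-minute sample gets vacuum-dried, weighed and examined by electron microscopy. I will take the highest feed that repeatedly jets steadily and leaves distinct fibers without beads.

The needle count is then 100 g divided by six times the measured grams per hour, rounded up. One needle may suffice. The fibers should be porous and more uniform, and lower mat strength matters little for filling. Since this window is known from only one recipe and machine, my recommendation will wait for those weights.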